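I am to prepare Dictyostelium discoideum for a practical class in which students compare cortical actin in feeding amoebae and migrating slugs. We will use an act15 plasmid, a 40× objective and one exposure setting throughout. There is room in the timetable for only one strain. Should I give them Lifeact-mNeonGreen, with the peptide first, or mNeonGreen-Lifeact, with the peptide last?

The exercise compares brightness across two physiological states, which assumes that the probe survives equally well in both. But cells that switch programs also switch what they destroy. Whenever a reporter is caught up in that change, its loss looks like a loss of the thing reported.

For my students, the switch is development and the thing reported is F-actin. A fading probe would have the whole class writing that slug cells have a thinner cortex. Looking at the cultures beforehand would not warn me, since both orientations work in growing cells.

I couldn't deduce which order is safer, but there is a known difference. When mNeonGreen comes last, leaving its C-terminus free, much of its fluorescence can be gone by the slug stage. Degradation is the probable reason. Placing Lifeact after it preserves more signal, so I'll choose mNeonGreen, a linker, then Lifeact and the stop codon.

Because labs disagree about the loss, I'll rehearse with both orders in our strain, using the same vector and exposure. For each, I'll subtract background and divide the median intensity of about ten slugs by that of growing cells. The class gets mNeonGreen-Lifeact once I've confirmed that its signal holds up.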